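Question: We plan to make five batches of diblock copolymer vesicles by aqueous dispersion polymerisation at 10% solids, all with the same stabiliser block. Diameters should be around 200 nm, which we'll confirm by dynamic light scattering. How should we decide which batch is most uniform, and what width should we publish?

Best answer: Width is hard to recover from any measurement that blends all the particles together and emphasises the biggest. Stray clumps inflate it, and tiny particles barely register. The polydispersity index (PDI) on your printout is such an estimate, and probably for that reason a mixed batch at 0.08 can beat a tighter one at 0.13.

So don't declare a winner because it's under 0.1, and don't publish √PDI. Check all five for small spheres by transmission electron microscopy (TEM). Then collect small-angle X-ray scattering at about 1% w/w, reaching below q ≈ π/R, with R the mid-membrane radius. Fit separate Gaussians for radius and membrane thickness, accounting for smearing. Rank by, and publish, the radius standard deviation over its mean: around 15% is relatively narrow, and 30% is broad. Without X-ray access, measure several hundred vesicles per batch, preferably by cryo-TEM.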